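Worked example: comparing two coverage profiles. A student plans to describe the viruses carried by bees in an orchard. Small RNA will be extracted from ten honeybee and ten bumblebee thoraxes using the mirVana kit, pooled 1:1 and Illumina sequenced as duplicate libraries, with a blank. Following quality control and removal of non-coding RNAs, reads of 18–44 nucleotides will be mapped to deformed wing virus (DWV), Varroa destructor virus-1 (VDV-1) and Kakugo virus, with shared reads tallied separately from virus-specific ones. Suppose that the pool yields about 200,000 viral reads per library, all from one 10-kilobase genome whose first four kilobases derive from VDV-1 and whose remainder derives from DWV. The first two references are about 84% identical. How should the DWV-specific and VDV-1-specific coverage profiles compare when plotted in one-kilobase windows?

Let's start with what coverage mapping needs. It grew up around fairly long, randomly fragmented DNA, and it assumes that reads sample the whole genome and carry enough differences to identify their source. We have mostly 22-nucleotide Dicer products, so we should check both properties.

Our sampling will certainly be uneven, because dicing, stability and adaptor ligation all favour some sequences. Could the resulting gaps imitate recombination? We have about 20,000 reads per kilobase, or roughly 440-fold coverage, and each window contains hundreds of possible start sites on each strand. Bias can make windows differ severalfold, but it would have to erase several consecutive kilobases from one virus and precisely the complementary region from the other. That is implausible.

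Next we ask whether such short reads can tell the references apart. At 84% identity, the chance of a 22-mer being identical in DWV and VDV-1 is roughly 0.84 to the power of 22, or 2%. Conserved patches will raise that, but most reads still distinguish the two if we assign them by exact or best match.

Kakugo is different, because it is a very close variant of DWV. At roughly 97–98% identity, half to two thirds of the DWV-derived reads could match both and go into our shared tally. That lowers the DWV-specific profile and makes it patchier, but should still leave thousands of reads in a typical window. Plotting the reads shared by DWV and Kakugo alongside it will show where the rest went.

We should therefore see complementary profiles. VDV-1-specific coverage will be high in windows one to four and near zero in five to ten, while DWV-specific coverage will be near zero in the first four and clearly present in the last six, probably at a lower height. The switch at about four kilobases should appear in both libraries and correctly reflects the recombinant genome.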